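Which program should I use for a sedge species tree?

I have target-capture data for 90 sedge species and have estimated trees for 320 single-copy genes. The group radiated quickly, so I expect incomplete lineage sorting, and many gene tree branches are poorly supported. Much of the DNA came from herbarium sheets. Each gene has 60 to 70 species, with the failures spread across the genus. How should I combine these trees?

Use hybrid weighted ASTRAL. It discounts unreliable quartets, which usually improves accuracy with gene trees like yours.

That choice becomes doubtful when roughly 80% or more of the species are missing per gene in a scattered pattern. It can then fall behind unweighted ASTRAL-III, and you would run Asteroid, unweighted ASTER and ASTRAL-III side by side. For you, that would mean about 18 species per gene or fewer. You have 60 to 70, so only 22–33% are missing, comfortably within the range where weighting helps. Your failures also span the genus, so the preference for support-weighted ASTRID with loci confined to particular clades does not apply.

Keep the weak branches in your gene trees and calculate aBayes supports. Rescale each support s to (3s − 1)/2, then give all 320 trees, with their branch lengths, to hybrid weighted ASTRAL. For a cheap cross-check, run weighted ASTRID on the same trees and flag any clades on which the two programs disagree. Report the weighted ASTRAL tree as your main estimate.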